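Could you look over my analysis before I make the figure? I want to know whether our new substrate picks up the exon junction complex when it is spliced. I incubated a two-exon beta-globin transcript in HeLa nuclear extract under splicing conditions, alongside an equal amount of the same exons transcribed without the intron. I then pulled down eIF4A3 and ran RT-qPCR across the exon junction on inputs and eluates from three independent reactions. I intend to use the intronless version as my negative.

Your negative suits this experiment, so keep it. Intronless controls become risky when they define background for RNA recovered from cells. There, eIF4A3 and Casc3 crosslink to single-exon transcripts as a class, and dividing by one can cancel real binding. Labs differ on individual transcripts, so a cellular reference would need checking by control IP and depletion.

You, however, added matched substrates to an in vitro splicing reaction. The intronless RNA shows what the same sequence collects without being spliced, which is exactly the baseline you need.

1. Confirm that the precursor spliced, that your junction primers do not amplify unspliced precursor, and that no-RT wells show no template DNA carryover.
2. For each substrate, calculate percent input as 100 × f × 2^(Cq_input − Cq_IP), where f is the input volume divided by the reaction volume used for the pulldown.
3. Divide spliced recovery by intronless recovery within each replicate, and summarize the log ratios.

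A ratio consistently above one supports splicing-dependent loading of eIF4A3 on your substrate.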